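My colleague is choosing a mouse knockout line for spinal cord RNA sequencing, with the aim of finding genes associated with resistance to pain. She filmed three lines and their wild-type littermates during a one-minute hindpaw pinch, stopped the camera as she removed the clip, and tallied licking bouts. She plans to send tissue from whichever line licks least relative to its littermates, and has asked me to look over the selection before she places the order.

I would hold the order, because this rule could select the most sensitive line. As a pinch response intensifies, paw shaking can crowd out licking. The sequencing would then be interpreted with the phenotype backward.

She should first mark the start and end of every shaking and licking episode in the existing footage, and report seconds and bouts. She also needs new recordings, since the camera stopped just when sensitized mice would keep licking and controls would begin to settle. These should include a baseline, 60 seconds of pinch and about five minutes afterward, with pilots confirming that littermates recover in that time.

Her main outcomes should be shaking time during the pinch, licking during it, and licking afterward. More shaking plus lingering licking marks a heightened response. A line qualifies as resistant only if responding falls, nothing such as jumping replaces it, and open-field movement is intact.

Support for displacement is still slim, so she should plot shaking against licking per mouse and confirm her choice with another sustained stimulus.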